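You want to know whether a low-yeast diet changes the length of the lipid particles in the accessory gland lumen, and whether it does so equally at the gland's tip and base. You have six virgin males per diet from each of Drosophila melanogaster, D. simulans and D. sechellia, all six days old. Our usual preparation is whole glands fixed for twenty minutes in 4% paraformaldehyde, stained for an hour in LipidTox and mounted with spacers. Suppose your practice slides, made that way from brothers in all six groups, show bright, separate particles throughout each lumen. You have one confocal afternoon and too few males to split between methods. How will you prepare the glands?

The measurement is particle length at two positions in the gland, so the preparation has to preserve both shape and location. There are thirty-six males and one afternoon, which leaves only a few minutes per animal and favours having every slide ready beforehand.

A routine fly protocol is usually tuned to well-fed melanogaster. Here there are two other species and a poor diet, any of which could alter the secretion so that particles clump, dissolve or stain weakly after fixation. That would be a reason to image live glands. However, the practice slides came from brothers in all six groups, and every group showed bright, separate particles. Their presence throughout each lumen also argues against poor penetration or selective loss at either end.

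Paraformaldehyde does not fix neutral lipid well, but this preparation includes no solvent or detergent to extract it. Some shrinkage is possible, and attractive slides cannot exclude that. To create a false diet effect, though, it would have to differ between diets, and nothing here suggests that it does. Flattening could displace particles between tip and base, especially in fuller glands, but the spacers address that. All the males are virgins of the same age, so emptying through mating is not a concern.

Live mounting would avoid fixation while introducing muscle contractions, moving contents and deterioration as the afternoon passes. Those threaten length and position directly, and I have no spare males with which to work out a new method.

I will prepare all the glands in the usual way, fixing them whole for twenty minutes in 4% paraformaldehyde, staining for an hour in LipidTox and mounting with spacers. I will process and image coded samples in a balanced order, so that waiting time does not track diet or species. I will also measure lengths in three dimensions from stacks at tip and base, so that tilted particles do not appear short. I am confident that this suits the comparison, though less sure that the absolute lengths will match those in living glands.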